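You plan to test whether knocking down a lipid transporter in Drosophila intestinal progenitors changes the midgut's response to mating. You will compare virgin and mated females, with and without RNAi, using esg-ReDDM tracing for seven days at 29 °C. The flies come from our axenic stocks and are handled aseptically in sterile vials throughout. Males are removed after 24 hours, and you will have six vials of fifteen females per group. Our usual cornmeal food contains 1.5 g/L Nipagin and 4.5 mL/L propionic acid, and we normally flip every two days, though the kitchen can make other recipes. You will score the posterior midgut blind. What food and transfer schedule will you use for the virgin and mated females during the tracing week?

These females will spend seven days at 29 °C, fifteen to a vial, and only the mated ones will produce larvae. Since diet affects midgut turnover, I want all four groups eating the same thing. The straightforward choice is the usual cornmeal food, flipped every two days.

If that schedule were followed carefully and still gave a misleading mating effect, I would look first at what had happened to the food. Larvae churn the surface, and in ordinary cultures they spread bacteria and yeast that can stimulate progenitor division. Mated females would then experience a different microbial load from virgins. But these stocks are axenic and handled aseptically, so there should be no microbes to amplify. What remains is physical disturbance, and with eggs taking most of a day to hatch, the larvae will still be small at each flip. I doubt they can alter the diet enough to justify daily transfers, which would double the handling and the opportunities for contamination.

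The preservatives deserve a thought, because propionate can be metabolized and Nipagin is not entirely inert. However, these are ordinary concentrations, shared by every group, and there is no microbiota for them to reshape. Removing them would introduce a diet change and lose some protection. Nor do I see a need for extra yeast, since the usual recipe already sustains these stocks, and live paste would end their sterility. Drying at 29 °C should be slight over two days in a humidified incubator.

I will use sterile batches of the usual cornmeal food, with 1.5 g/L Nipagin and 4.5 mL/L propionic acid, and transfer every group on days two, four and six, dissecting on day seven. Virgins will get the same handling and anaesthesia when the males are removed, and I will plate a fly homogenate from each vial at the end to confirm sterility. I am quite confident that this routine will give a fair comparison of the mating response.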